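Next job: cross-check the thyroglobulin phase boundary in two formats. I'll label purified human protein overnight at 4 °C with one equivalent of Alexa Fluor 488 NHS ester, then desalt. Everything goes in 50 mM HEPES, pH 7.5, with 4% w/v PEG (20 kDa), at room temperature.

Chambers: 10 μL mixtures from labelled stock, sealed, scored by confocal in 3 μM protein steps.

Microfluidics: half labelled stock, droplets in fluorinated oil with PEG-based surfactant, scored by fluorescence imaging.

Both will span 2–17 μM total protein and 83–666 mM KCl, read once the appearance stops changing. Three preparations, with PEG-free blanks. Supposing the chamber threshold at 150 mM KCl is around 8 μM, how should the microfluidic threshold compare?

The obvious expectation is the same threshold, around 8 μM. The phase boundary depends on protein, PEG, salt, pH and temperature, and these are matched. Once the appearance has stopped changing, the size of the container should matter little. The surfactant's PEG groups stay at the oil interface and add essentially nothing to the 4% PEG in solution.

The samples do differ in dye content, since the droplets contain half as much labelled stock. If Alexa Fluor 488 promoted condensation, the droplets would need more protein to cross the boundary, and if it hindered condensation they would need less.

How large could that effect be? One equivalent of NHS ester gives at most one dye per protein on average, and hydrolysis will make it fewer. The formats therefore differ by no more than half a dye per molecule. The dye is roughly 0.6 kDa on a 660 kDa dimer, or about 0.1% of its mass. It is sulfonated and water-soluble, and each attachment shifts the charge by about three units on an already negative protein with roughly a thousand charged residues. At 150 mM KCl, that charge is screened within about a nanometre. A label can matter on a short peptide or at heavy loading, but here PEG-driven attraction acts over a very large protein whose surface is almost unchanged. Free dye is removed by desalting. To show up clearly against 3 μM steps, this small difference would have to move the threshold by roughly a third, which is implausible.

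The straightforward expectation holds. At 150 mM KCl, I expect the microfluidic threshold to be about 8 μM total protein, agreeing with the chambers to within one 3 μM step, with the PEG-free blanks remaining uniform.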